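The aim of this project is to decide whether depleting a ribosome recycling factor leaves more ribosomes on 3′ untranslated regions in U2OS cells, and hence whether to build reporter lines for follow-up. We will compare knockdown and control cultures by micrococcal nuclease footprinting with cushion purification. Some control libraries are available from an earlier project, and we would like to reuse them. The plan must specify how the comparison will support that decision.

The fraction of footprint reads in 3′UTRs depends on how the lysate was digested, including its salt concentration. Mild micrococcal nuclease treatment gives a higher fraction at 350 mM than at 100 mM, up to about a fifth or a quarter of mRNA reads, and more extensive treatment lowers it. A mismatch between preparations could thus imitate a recycling defect or conceal one. Since different groups have obtained different results, we will establish the dependence in our hands.

1. We will retrieve the salt, detergent, enzyme dose, incubation and isolation method for the earlier libraries. Any with missing records will be excluded.
2. Control cells will be divided three ways ahead of lysis. Two portions will be digested with 100 U for 40 minutes at room temperature, in 100 mM and 350 mM KCl respectively. The third will be digested with 600 U for 2.5 hours in 350 mM. Volumes will stay under 1 ml, with other buffer components constant.
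3. Each condition will go through the same cushion and be sequenced in duplicate. The outcome will be 3′UTR reads divided by total mRNA reads.
4. If reduced salt or increased digestion lowers that fraction beyond the spread of duplicates, we will use that setting. This comparison detects sensitivity to preparation and does not identify the source of the reads.
5. Equal fractions will prompt a second dose range, in case all samples were cut too far or too little. Continued agreement will mean keeping our usual conditions.
6. Knockdown and fresh control cultures will be prepared together under the chosen recipe. Earlier libraries will be included only if their recipe matches it.
7. Any difference will be described as a change in 3′UTR read share, since counts alone do not establish ribosome occupancy.

We will build the reporters if the knockdown increase exceeds replicate variation under these matched conditions.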